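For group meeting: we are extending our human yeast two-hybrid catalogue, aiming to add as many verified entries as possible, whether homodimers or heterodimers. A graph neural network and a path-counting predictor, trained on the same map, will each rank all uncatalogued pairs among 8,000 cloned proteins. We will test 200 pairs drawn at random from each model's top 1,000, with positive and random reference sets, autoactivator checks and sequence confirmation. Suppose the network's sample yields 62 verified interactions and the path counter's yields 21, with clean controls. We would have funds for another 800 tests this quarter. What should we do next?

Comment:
Our samples give hit rates of 31% for the network and 10.5% for the path counter. With 200 tests each, the plausible ranges are roughly 25 to 38% and 7 to 16%, so luck is a poor explanation for the gap. We also drew at random from each top 1,000, which means the untested pairs should behave like the tested ones. Had we taken the first 200 by rank, we would expect a decline.

The network might be winning for an unglamorous reason. A model that scores similarity between learned protein representations can rank a protein very highly against itself, and self-interactions are much more common than interactions between arbitrary pairs. A path counter may handle those pairs differently or omit them. Much of the advantage could therefore be homodimers. That would matter if we were claiming better prediction of new partners, but our catalogue expressly accepts both kinds, and each verified homodimer is one more entry.

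Similarly, the network may favour well-connected proteins, or those that simply express and fold well in yeast. We would worry about that if our goal were even coverage of the proteome. For total yield it is useful behaviour, provided the positives are real assay interactions. A bait that switches on the reporter alone could generate a whole run of false hits, as could a misidentified clone, but our autoactivator checks and sequencing address those, and the clean random reference set argues against permissive scoring.

We could split the money to keep learning about both models, but each hundred tests moved to the path counter would cost about twenty entries. Going deeper into the network's ranking would be an extrapolation, and we scarcely need to, since its remaining pool matches our budget. So we should spend the 800 tests on the rest of the network's top 1,000, using the same verification procedure. We expect about 250 new entries, probably between 200 and 300, against about 85 from the alternative, and the choice is clear.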